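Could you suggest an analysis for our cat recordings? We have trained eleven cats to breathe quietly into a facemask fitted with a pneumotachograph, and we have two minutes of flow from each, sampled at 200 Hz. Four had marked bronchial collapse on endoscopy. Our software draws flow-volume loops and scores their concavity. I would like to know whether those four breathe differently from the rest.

Plot flow and remaining volume against time. In dogs, severe collapse can produce rapid emptying followed by a prolonged trickle, which moves so little air that loop concavity misses it.

For five to ten steady breaths, measure the fraction of expiratory time left once flow falls below 25% of its peak, counting until the next sustained inspiration. Also divide the area under the remaining-volume curve by tidal volume times expiratory time. Constant flow gives one half, and early emptying gives less. Exclude leaks and pauses, then check each cat's medians against endoscopy, because cats may behave differently.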